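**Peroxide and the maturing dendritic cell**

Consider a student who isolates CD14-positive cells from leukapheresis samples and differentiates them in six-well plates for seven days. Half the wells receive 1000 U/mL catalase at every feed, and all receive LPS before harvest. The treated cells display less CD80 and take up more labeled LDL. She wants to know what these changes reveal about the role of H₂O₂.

The natural reading is that the cells have been deprived of oxidant. That assumes their production stayed constant for a week. In such cultures, medium peroxide can drop by about a third while the intracellular signal climbs by half or more, apparently because the cells adapt.

She should therefore examine both compartments in the same wells. Amplex UltraRed with peroxidase shows whether scavenging worked, and CellROX reports on the cells. For each donor, she calculates the following from median fluorescence:

Ratio = (treated stained − treated unstained) / (control stained − control unstained)

A ratio above one is compatible with fully active catalase.

To test causation, she adds vehicle, DPI or MitoQ to cultures with and without the enzyme. Starting doses are 10 µM DPI and 20 nM MitoQ, adjusted to dim the signal while keeping cells viable. Restored CD80 and reduced LDL uptake would implicate excess intracellular oxidants. A copied or stronger phenotype would suggest a shortage.

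The mechanism remains unsettled, and these reagents identify neither the oxidant nor its source.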